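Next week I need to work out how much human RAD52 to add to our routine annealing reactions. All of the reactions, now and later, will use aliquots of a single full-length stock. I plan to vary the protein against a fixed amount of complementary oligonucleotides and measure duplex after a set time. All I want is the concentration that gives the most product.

I should just titrate the stock as it is. Open and closed rings would matter if I were comparing variants, since deletions can enrich a closed form that binds DNA more weakly. That behaviour differs between labs, so I would then check by cation exchange and electron microscopy and match forms.

Here every tube gets the same stock, so its optimum holds whatever forms it contains. I'll start below one nominal ring per strand, include a protein-free control, and go high enough to see excess RAD52 inhibit. I'll adopt the concentration that reproducibly yields the most duplex.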